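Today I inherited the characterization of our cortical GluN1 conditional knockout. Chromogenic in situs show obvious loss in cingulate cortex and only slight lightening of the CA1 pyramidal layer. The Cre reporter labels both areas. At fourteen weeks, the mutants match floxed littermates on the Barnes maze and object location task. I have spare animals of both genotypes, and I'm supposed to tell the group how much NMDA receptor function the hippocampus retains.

I can't answer from these data. Cre has been active in CA1, and it deletes cell by cell. The stain is nonlinear, and expressing neurons probably mask empty neighbors, so slight lightening could conceal loss in roughly half the cells. The others might support both tasks. Counting reporter cells could overestimate loss, since labeling takes one recombination and knockout takes two. I need to score neurons individually, because averaged currents would confuse mosaic loss with uniform reduction.

First, I'll use the reporter to choose subfields and layers, sampling each in several fourteen-week-old mutants and floxed controls.

Second, I'll voltage-clamp neurons near −77 mV in magnesium-free solution containing 15 µM glycine and GABA receptor blockers, and record spontaneous excitatory currents.

Third, I'll block AMPA receptors with 20 µM NBQX. A cell is positive if slow events persist and then disappear in 50 µM D-AP5. It is negative if it has only fast events that NBQX eliminates.

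Fourth, I'll check the scoring. Essentially every control cell should be positive, and negative cells must have shown clear events before blockade. Their twenty largest events over two minutes should rise and decay faster than those of positive cells.

Fifth, I'll report negative cells over cells tested, with the animal count and an exact binomial interval, allowing for clustering within mice. A 95% margin of d needs about 3.84p(1−p)/d² independent cells, where p is the expected fraction. For p = 0.5 and d = 0.15, that means 43, and clustering will raise it.

One half is only a planning value, since the evidence for it is thin and doesn't predict our line. My result will also cover only synaptic receptors.

Until then I'll write: "Hippocampal GluN1 mRNA signal was slightly reduced, consistent with mosaic deletion. Many CA1 neurons may lack functional NMDA receptors, which was not tested directly." Preserved task performance gets its own sentence.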